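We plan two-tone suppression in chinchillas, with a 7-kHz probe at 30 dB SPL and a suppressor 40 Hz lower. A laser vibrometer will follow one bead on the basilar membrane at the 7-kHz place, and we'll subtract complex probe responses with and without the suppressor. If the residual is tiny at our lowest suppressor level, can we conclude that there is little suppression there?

**Best answer:** Small differences can mislead when the measurement blends parts that behave differently. In sequence-learning tasks, averaging a whole block of reaction times probably hides some of the early slowing among later, adapted responses.

Your tones would raise that concern with a round-window electrode. It sums hair cell currents of differing phase around the probe's peak, so they largely cancel and leave a small residual despite strong local suppression.

That requires summation along the cochlea, however, and your bead reports motion at one spot. Provided the probe-alone response is well above noise, read it as usual: that suppressor level barely changes the probe response at that spot.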